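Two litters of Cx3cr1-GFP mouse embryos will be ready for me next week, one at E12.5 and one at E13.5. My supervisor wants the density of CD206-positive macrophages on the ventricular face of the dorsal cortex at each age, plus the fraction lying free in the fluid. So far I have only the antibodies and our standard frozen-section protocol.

Both numbers depend on cells staying put, and frozen sections won't give me that. Even on slides, adherent macrophages get dislodged, so I'd see too few attached and too many free. I'll instead vibratome agarose-embedded whole brains at about 500 µm. Above all, I must seal each freshly opened slice under more agarose, set beneath a temporary coverslip, before any staining. Then I'll label through the gel and score confocal stacks from the slice interior. Since the approach is only lightly tested, I'll image GFP before and after labeling to see whether anything moved.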